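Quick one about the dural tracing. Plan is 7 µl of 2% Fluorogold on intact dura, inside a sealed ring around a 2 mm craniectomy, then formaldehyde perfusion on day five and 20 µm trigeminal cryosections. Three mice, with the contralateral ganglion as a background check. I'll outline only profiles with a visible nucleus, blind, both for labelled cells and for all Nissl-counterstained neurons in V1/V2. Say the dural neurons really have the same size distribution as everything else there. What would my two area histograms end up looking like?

I want to know what separates a labelled neuron from a reference neuron, apart from its projection. The first candidate is that Fluorogold favours large cells. Uptake happens at the dural endings, though, and both unmyelinated and myelinated fibres take it up and transport it. The distance in a mouse is short, so five days is ample. Large cells may accumulate more tracer, but they also spread it through more cytoplasm. To shift the histogram appreciably, a substantial share of small neurons would have to stay below detection while large ones remained visible. With 2% Fluorogold held over the dura, and the contralateral ganglion showing the background, I don't expect that.

Then I consider sectioning. Larger nuclei appear in more 20 µm sections, so requiring a nucleus still overcounts large neurons somewhat. Does that really cancel? You apply the same rule to both populations in the same tissue, and by assumption their sizes match, so they get the same weighting. Fixation shrinkage is shared too.

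The outlines are less automatically equivalent. Granular Fluorogold in a faint cell could suggest a smaller boundary than Nissl does, while glare around a bright one could suggest a larger one. Cytoplasmic labelling usually defines the soma well, so I expect a small error compared with the severalfold range of areas. Using Fluorogold to identify cells and drawing every outline on the Nissl image would remove it.

I would expect the two histograms, plotted as percentages, to overlap closely. Both should be right-skewed, with most profiles at roughly 150 to 600 µm² and a tail towards 1,000 µm² or more. The dural histogram will be more ragged because it contains fewer cells, but it should have about the same median and no meaningful shift towards larger sizes.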